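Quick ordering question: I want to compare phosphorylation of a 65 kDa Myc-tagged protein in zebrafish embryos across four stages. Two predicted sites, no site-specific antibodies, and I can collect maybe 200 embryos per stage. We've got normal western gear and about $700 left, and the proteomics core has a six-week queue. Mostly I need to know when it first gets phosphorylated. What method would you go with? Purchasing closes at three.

Go with Phos-tag SDS-PAGE and blot for Myc. It separates phosphorylated forms without site-specific antibodies, works in your existing gear, and should fit your budget, though check the total before ordering.

Order these today, in order of priority:

- Get the smallest pack of Phos-tag acrylamide, ideally the ready-made aqueous solution.
- Add lambda phosphatase to prove that any shift is phosphorylation.
- Buy or borrow MnCl2 and EDTA-free protease and phosphatase inhibitors.

Split each stage into three pools of about 60 embryos, ideally from separate clutches. Dechorionate and deyolk on ice, because yolk proteins distort the lanes, then lyse in EDTA-free buffer with inhibitors. Prepare some lysate without phosphatase inhibitors and incubate it with and without lambda for 30 minutes at 30 °C.

Start with a 7.5% gel containing 25 µM Phos-tag and 50 µM MnCl2, doubling both additives if separation is poor. Load 10 to 15 embryos' worth per lane and run an ordinary gel alongside. Before wet transfer, wash the Phos-tag gel twice for 10 minutes in transfer buffer with 10 mM EDTA, then once without, or the protein will transfer poorly. Prestained ladders can warp lanes, so use the phosphatase-treated sample as your reference.

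The earliest stage with a phosphatase-sensitive slower band is your detectable onset, though earlier stages could have a phosphorylated fraction too small to see in lysate. Compare the shifted fraction at similar total Myc signal, so low early expression doesn't mislead you.

If you later need to know which site is used, run single and double alanine mutants. If nothing shifts, fall back on Myc immunoprecipitation and mass spectrometry, which will probably need a larger collection.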